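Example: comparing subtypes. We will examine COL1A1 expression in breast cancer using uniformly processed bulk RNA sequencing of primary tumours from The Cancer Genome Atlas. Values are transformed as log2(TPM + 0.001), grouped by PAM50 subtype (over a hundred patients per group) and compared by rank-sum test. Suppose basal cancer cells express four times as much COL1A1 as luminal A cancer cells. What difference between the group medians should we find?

A fourfold difference would give two units on your log2 scale if cancer cells supplied essentially all the COL1A1 RNA. The pseudocount is negligible for so abundant a transcript. The difficulty is that bulk sequencing pools every cell in the specimen, and type I collagen comes overwhelmingly from fibroblasts, which commonly express it at tens to hundreds of times the level in carcinoma cells.

As a rough illustration, let cancer cells supply 2% of the COL1A1 in a luminal A tumour. Quadrupling their output takes the total from 100 to 106, or 0.08 log2 units. Even a 10% share gives only 0.38 units. Meanwhile, a twofold difference in fibroblast contribution moves the result by nearly a whole unit. Large groups will not average this away, because composition varies systematically with subtype: luminal A tumours tend to be rich in fibrous stroma, whereas basal tumours are often more cellular and rich in lymphocytes.

You should therefore not expect the two-unit difference. The medians will mainly reflect stroma, and the basal median will probably be similar to or somewhat lower than luminal A, possibly significantly so. To see your fourfold effect, compare malignant cells by patient in single-cell data corrected for ambient RNA, or use in situ hybridisation with a cytokeratin marker.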